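When does a missing protein tell us where it used to be? In cultured Toxoplasma cysts, detergent meant to admit antibodies can also extract a membrane-associated protein from the rim. Older cysts are more susceptible, for uncertain reasons, so the protein seems to migrate inward with age.

Likewise, EDTA splits ribosomes by removing magnesium, but also releases some of their proteins. The subunits still form recognisable peaks, although a standard marker has left. In both cases a procedure exceeds its purpose, and the surviving structure conceals what fragile parts have suffered.

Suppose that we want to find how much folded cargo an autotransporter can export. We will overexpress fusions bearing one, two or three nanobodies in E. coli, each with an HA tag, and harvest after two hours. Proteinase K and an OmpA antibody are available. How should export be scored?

Protease is the potentially overreaching treatment, and OmpA the durable survivor. Cargo size, like cyst age, may change susceptibility, because difficult fusions probably disturb the envelope. Here, however, unintended loss looks like success, so a bulky fusion stuck inside could be scored as exported.

OmpA can remain about 90% intact, possibly because it is anchored, while the soluble periplasmic protein SurA falls by nearly half. A 50% fusion loss can thus occur with little or no export. For each construct, digest one portion with 100 µg/ml proteinase K for 30 minutes at 37 °C, mock-treat another, and add PMSF. Calculate the fractions of fusion and SurA remaining in those same samples. Score export only where the fusion fraction is clearly lower, and verify it by immunofluorescence on unpermeabilised cells.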